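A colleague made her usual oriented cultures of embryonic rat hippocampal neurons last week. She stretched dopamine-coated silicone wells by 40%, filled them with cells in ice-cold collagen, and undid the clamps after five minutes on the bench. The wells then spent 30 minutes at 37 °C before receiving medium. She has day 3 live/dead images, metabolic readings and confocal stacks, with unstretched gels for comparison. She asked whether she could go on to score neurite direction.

She can go ahead as planned. Stretched moulds put neurons at risk when they are released after the collagen has set. The finished network buckles, and most cells can die within three days despite looking viable at two hours. Her clamps came off after five minutes at room temperature, before the gels were warmed. At that stage collagen is normally still partly liquid, and its first short fibrils can apparently turn without passing damaging stress to the cells. A 40% stretch is well tolerated with that timing, so there is no reason to recast or reduce it.

The usual analysis applies. She should express day 3 survival and metabolic signal relative to her unstretched gels. At several depths in each stack, she should then measure each neurite's angle θ from the intended direction, which is perpendicular to the stretch axis, and average cos(2θ). Zero means no net alignment, and one means perfect alignment. Scoring the unstretched gels in the same way gives her the baseline to report alongside it.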